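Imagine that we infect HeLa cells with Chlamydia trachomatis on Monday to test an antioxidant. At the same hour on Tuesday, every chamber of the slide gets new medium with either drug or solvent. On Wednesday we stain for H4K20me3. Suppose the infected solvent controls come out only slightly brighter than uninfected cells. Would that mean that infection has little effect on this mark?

It would not, because Tuesday's feed was a treatment too. New medium alone partly suppresses Wednesday's hypermethylation. Our drug comparison is fair, but we fed every chamber, so the loss is hidden. Repeat with infected and uninfected chambers left untouched, which gives the full effect, and with infected chambers given only medium, which shows what feeding removes. If enough signal survives, keep feeding. Otherwise, see whether solvent added to the old medium preserves the untouched level, and if it does, try giving the antioxidant that way.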